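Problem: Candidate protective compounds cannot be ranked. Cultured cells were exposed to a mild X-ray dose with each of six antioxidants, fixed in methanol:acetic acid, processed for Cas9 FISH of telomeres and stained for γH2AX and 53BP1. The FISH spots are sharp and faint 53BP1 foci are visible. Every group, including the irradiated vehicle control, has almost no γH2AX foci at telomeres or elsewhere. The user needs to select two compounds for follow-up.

Such counts arise when acid extracts histones before antibodies arrive, leaving damaged cells looking protected even though some 53BP1 remains. Do not rank these slides. Fix new cells in cold methanol, finish primary and fluorescent secondary staining, and then apply 1:1 methanol:acetic acid for 20 minutes at −20°C before FISH. Completed staining survives without crosslinking. Counts stay similar, but contrast and colocalization may drop, so rank compounds within one protocol. Success varies between labs, so first confirm that fully processed irradiated controls match methanol-only counts.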